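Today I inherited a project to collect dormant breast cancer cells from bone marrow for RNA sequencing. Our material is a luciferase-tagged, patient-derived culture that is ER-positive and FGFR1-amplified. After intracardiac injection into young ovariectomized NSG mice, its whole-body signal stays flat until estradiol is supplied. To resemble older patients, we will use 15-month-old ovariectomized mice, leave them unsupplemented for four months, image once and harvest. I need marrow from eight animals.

The schedule assumes that these cells will stay quiet whenever estradiol is withheld. All I actually know is that they stay quiet in young mice. Old hosts can let similar cells grow in the body and brain with no supplement and no ovaries. I could end up sequencing expanding metastases and calling them dormant, and the mice could become sick long before their only scan. Until I know otherwise, I should plan for outgrowth in most of them.

Here is what I will do.

1. I will pilot the culture first. The behavior is known from very few lines, and ours may differ. I want aged mice with and without ovaries, beside young ovariectomized mice with and without estradiol, so that I can tell age from hormone supply.

2. I will image weekly, with separate head and body regions and a tumor-free mouse for background. A signal that keeps climbing above background means growth.

3. Before injecting, I will settle humane limits for body burden, weight loss, mobility and neurological signs. The pilot must allow the full four months, since slow growth could pass for dormancy early on.

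4. I will image bones and organs ex vivo, because body light cannot identify the site. Spaced brain sections will be scored blind, and marrow sections will be stained for tumor cells and proliferation.

5. I will size the harvest as N = 8/(s × p). Here s is survival, provisionally 0.65, and p is the fraction of aged survivors that carry only quiet cells. That fraction must come from the pilot, and it could be close to zero.

If the old mice develop progressive disease, I will tell the group that this design cannot supply the dormant samples we wanted. I will not label the culture fully estrogen-independent, because tissues other than the ovary can still provide estrogen.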